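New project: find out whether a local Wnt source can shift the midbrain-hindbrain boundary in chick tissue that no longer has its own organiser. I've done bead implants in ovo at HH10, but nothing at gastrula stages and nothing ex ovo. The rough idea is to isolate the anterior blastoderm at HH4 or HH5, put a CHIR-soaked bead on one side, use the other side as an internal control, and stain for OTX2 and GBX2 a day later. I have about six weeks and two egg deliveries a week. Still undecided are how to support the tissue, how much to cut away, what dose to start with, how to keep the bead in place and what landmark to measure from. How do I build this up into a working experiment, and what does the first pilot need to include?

Get the isolate patterning reliably before adding beads. I'd spend week one on intact filter paper (EC) cultures, ventral side up on agar-albumen at 38°C, week two on isolates and staining, week three on the bead pilot, and the rest on three repeats at one dose.

Start at HH4, since by HH5 the head process has emerged and must also be removed. Cut just ahead of the node, back along both sides of the streak past the neural plate, then diagonally outwards and backwards. Discard the node, streak and posterior tissue, leaving the vitelline membrane intact and the anterior area opaca attached. Cutting straight across risks losing the prospective hindbrain, so keep more flanking epiblast if GBX2 is missing. Check a few isolates for CHRD immediately and all after culture, analysing those with leftover or regenerated organiser separately.

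Push the two sides together until they touch, then burn a close ring of spots into the membrane around the isolate with a soldering iron at about 250°C, to limit spreading. Left open and loosely confined, the halves can collide and protrude backwards, putting OTX2 behind the hindbrain and making your boundary unreadable. Use week two to find a burn distance that keeps the slot closed without scorching tissue.

Soak AG1-X2 beads of about 100 µm in CHIR99021 for an hour or two, then rinse briefly. Loading is empirical, so I'd try 0.1, 0.5 and 2 mM. Tuck each into a pocket between endoderm and epiblast, about 200 µm off the midline and just ahead of where the node was. Remove excess liquid so it can't float out, and photograph at zero, two and 24 hours.

The pilot needs about six isolates per dose, six with DMSO beads, and a few beadless isolates and intact embryos, all confined alike and spread over both deliveries. Alternate the bead side, and fix a few extras at four to six hours for AXIN2 or SP5, which shows whether CHIR worked and whether it reached your control side. If both sides respond, lower the dose; if neither does, test 3 to 10 µM in the medium.

Mark the midline with two DiI spots at surgery, because the cut edge and bead both move. Using multicolour HCR, measure the left-right offset of the posterior OTX2 edge along that axis, blind to treatment. Expect an anterior shift on the bead side, with GBX2 following.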